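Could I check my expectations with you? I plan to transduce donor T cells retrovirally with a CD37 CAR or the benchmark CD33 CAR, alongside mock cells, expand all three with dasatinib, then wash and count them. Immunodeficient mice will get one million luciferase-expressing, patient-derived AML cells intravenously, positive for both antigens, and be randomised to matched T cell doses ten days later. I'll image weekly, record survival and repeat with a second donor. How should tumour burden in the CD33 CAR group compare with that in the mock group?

Tumour burden should be clearly lower in the CD33 CAR group. I'd expect the mock signal to climb week by week, while the CAR signal levels off or falls within roughly one to three weeks of infusion, with longer survival to match.

The leukaemia carries CD33, so the CAR cells can recognise it, kill it and expand, and at day ten the burden should still be fairly modest. Mock cells may have some donor-dependent alloreactivity, but the CAR cells from that donor share it.

Could the dasatinib blunt that difference? It inhibits LCK and so damps T cell signalling, but to erase the CAR's advantage it would have to keep doing so in the mice. The block reverses within hours to about a day of washing, and your readout runs for weeks. All groups get the drug, and counting afterwards takes care of any difference in growth. If anything, resting the CAR cells from tonic signalling should leave them less exhausted.

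The depth and duration of control may vary between your donors, but I'd expect the same direction with both.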